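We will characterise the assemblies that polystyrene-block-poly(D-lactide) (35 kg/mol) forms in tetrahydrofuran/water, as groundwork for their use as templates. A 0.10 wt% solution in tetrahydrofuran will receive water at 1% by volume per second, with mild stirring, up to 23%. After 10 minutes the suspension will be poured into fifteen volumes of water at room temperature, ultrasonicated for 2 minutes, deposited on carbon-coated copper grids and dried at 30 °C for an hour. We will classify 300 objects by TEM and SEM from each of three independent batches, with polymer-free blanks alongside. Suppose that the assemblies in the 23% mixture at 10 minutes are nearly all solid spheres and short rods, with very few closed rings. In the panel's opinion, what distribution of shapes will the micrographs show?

The micrographs will reflect the 23% mixture if the shapes are fixed faster than they can rearrange. Before the quench, the assemblies are swollen with tetrahydrofuran and their chains retain some mobility. Fifteen volumes of water lower the tetrahydrofuran content from 77% to about 5%, and solvent diffuses out of objects this small in well under a second once mixed. Neither block dissolves in water, so the polystyrene turns glassy and chain exchange effectively stops.

Could quenching or drying nevertheless create rings? Rods would have to bend and fuse end to end, or solid spheres would have to open a hole. The quench leaves little time for either, and the sixteenfold dilution makes collisions less frequent. Drying at 30 °C is well below the glass transitions of polystyrene and polylactide, roughly 100 °C and 55 °C. Hollow vesicles can collapse into ring-like outlines, but these particles are solid. Any circular deposits left by evaporating droplets would be recognisable as groups of separate particles. Two minutes of sonication may disperse clumps or snap a few rods, but will not close them into loops.

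All three batches should therefore show nearly all solid spheres and short rods, somewhat shrunken by solvent loss, with very few closed rings by either TEM or SEM.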